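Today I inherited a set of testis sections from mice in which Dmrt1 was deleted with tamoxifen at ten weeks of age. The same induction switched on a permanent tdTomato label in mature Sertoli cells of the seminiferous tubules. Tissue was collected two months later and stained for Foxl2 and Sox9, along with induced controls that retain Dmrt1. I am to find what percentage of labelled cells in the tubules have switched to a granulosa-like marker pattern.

Foxl2 in an XY gonad makes me ask whether another cell type could be supplying the signal. That happens in fetal sex reversal such as that of Znrf3 mutants, where supporting-like cells expand, become feminised and appear to extend beyond the rete. In that setting I would add Pax8 and hold the count as provisional until I had transcriptomes.

Here, though, deletion came at ten weeks, after normal testis development, and I am scoring labelled cells that were already mature Sertoli cells inside seminiferous tubules. An expanded fetal population cannot account for them. The ordinary count answers the question.

I'll code the slides, set thresholds against negative controls, and sample tubules systematically through each testis. Each tdTomato-positive cell will be classed as Sox9 only, Foxl2 only, both or neither. My result is 100 × labelled Foxl2-positive, Sox9-negative cells / all labelled cells scored. I'll calculate one value per mouse and compare mutants with the induced controls, reporting it as the percentage of Sertoli-derived cells with a granulosa-like marker pattern.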